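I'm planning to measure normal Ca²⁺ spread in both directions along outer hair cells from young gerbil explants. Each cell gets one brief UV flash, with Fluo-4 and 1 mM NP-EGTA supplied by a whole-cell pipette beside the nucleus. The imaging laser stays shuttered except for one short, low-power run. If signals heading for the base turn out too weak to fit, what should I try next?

Best answer: People will suggest bleaching, but one short run at low power makes that unlikely.

I'd look at the fact that your measuring system is continuously dosing the cell. Anything applied that way can suppress the activity it reports, with no untreated sample to give it away. In chilled plants, for example, frequent light pulses used to read photosynthesis seem to inhibit it, and the cold gets the blame.

Your dose is unphotolysed cage, a chelator, arriving at the basal end. It probably acts as a sink, and in patched hair cells signals heading that way are weak and slow. You could end up reporting a twofold asymmetry that belongs to the setup. Patching mid-cell is untested and leaves the pipette in the path.

So drop the pipette, preferably from the outset, and flash intact cells. Load NP-EGTA AM and Fluo-4 AM, 20 µM each, in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times in L-15 and image straight away at room temperature. You lose known concentrations, so compare directions within a batch and at similar response sizes.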